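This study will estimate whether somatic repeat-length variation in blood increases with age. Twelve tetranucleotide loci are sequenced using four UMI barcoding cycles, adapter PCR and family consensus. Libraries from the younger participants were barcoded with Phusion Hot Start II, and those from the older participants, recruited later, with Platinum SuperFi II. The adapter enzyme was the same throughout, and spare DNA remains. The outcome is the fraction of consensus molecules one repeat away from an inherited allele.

Before modelling age, we will barcode identical single-source controls with both enzymes. For each locus, we will divide n−1 and n+1 consensus counts separately by all assigned consensus counts, requiring three reads per family. Despite sharing proofreading and a binding domain, these enzymes may differ about twofold in stutter, although evidence is limited. Slippage during four barcoding cycles can survive consensus, so SuperFi II could create an apparent age effect. Because enzyme and age coincide, we will prepare both groups again with one lot of the lower-stutter enzyme and estimate the trend from those libraries.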